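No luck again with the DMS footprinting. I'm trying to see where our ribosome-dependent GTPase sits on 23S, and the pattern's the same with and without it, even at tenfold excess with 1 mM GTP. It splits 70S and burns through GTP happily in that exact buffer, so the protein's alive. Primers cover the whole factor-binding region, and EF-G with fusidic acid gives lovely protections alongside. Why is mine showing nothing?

Most likely your protein doesn't stay bound long enough. With GTP it hydrolyses and leaves, so few ribosomes are occupied at any moment, whereas fusidic acid holds your EF-G control in place. I'd repeat with 1 to 2 mM GMPPNP and matching extra magnesium. Start with 0.2 µM ribosomes and 2 to 5 µM protein, preincubated for 10 minutes at 37 °C. Include purified 50S alongside 70S, since a splitting factor may bind the free subunit best.

Before doing more primer extensions, pellet the complexes through sucrose cushions containing the same nucleotide and run the pellets on a protein gel. Compare GTP, GDP, GMPPNP and no nucleotide, with a ribosome-free control for aggregation.

- If binding approaches one protein per ribosome with GMPPNP, occupancy was the likely problem. Probe that complex against 50S plus nucleotide alone, so that splitting isn't mistaken for a footprint.
- If binding is weak throughout, the analogue may be a poor mimic. Try GTPγS, GDP with aluminium fluoride, or a hydrolysis-deficient mutant with GTP.
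- If binding is good but disappears after DMS treatment, the reagent is damaging the protein or acidifying the reaction. Use less DMS for less time, with stronger buffering.
- If binding survives but there is still no footprint, you may be looking in the wrong place. HflX, for example, also splits 70S but binds differently from EF-G and reaches into the peptidyl transferase centre. Extend your primers across domains IV and V, including helix 69.

If that is still blank, the contacts may be invisible to DMS, which by primer extension mainly reports unpaired A and C bases. Hydroxyl radical footprinting would be my fallback because it reads the backbone. Dialyse any glycerol out of the protein first, as it scavenges the radicals.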